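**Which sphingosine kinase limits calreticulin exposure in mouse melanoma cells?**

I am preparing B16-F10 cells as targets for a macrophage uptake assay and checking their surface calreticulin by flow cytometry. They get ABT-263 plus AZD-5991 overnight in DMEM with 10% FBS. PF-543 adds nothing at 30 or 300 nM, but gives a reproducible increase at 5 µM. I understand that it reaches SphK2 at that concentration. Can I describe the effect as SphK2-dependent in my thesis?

**Best answer**

These data cannot identify the isoform, because your medium supplies the molecule you are trying to deplete. FBS carries sphingosine-1-phosphate (S1P), which stimulates surface receptors and can get inside cells. Low-dose PF-543 could therefore shut down SphK1 without changing your readout. Showing that the enzyme is inhibited, or that serum does not bind the drug, would leave this possibility open.

Do the isoform experiment in delipidated serum, where 100 nM can be enough. Let the cells settle in complete medium for 24 hours, rinse them, and give every treatment in 5% delipidated FBS. Treat companion wells in 5% regular FBS, from a matching lot if you can get it.

Choose mimetic concentrations that leave room for the signal to rise in each medium. Lipid-deprived cells may be more sensitive, so try about 0.25 µM ABT-263 with 0.125 µM AZD-5991 and adjust for your mouse line. Titrate PF-543 with and without that stimulus, co-treating for 20–24 hours. Your key dose is 100 nM, since 5 µM cannot distinguish the isoforms. Then calculate this separately for each medium:

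Enhancement = signal with mimetics and PF-543 ÷ signal with mimetics only.

A ratio reproducibly above one at 100 nM in delipidated serum suggests that blocking SphK1 suffices under those conditions. SphK2 or another target becomes the better explanation if you still need micromolar drug after removing lipids and confirming SphK1 inhibition.

The support for S1P masking is thin and comes from one human line. Stripping serum also takes out other lipids and may shift drug availability. Test the explanation by adding albumin-bound S1P at the level you measure in regular medium, which should blunt the low-dose response.

Finally, back up the assignment with knockout or overexpression, also in delipidated serum. Skip micromolar ABC294640 as proof of SphK2 involvement, as it also hits SphK1.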